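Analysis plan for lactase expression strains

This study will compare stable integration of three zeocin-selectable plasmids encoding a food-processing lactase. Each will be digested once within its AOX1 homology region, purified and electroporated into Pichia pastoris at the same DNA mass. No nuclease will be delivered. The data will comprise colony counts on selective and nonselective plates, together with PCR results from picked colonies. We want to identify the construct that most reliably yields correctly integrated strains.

We considered whether digestion before delivery could depress recovery. That concern arises in electroporated human fibrosarcoma cells with an intact target chromosome, where a circular donor cleaved inside the cell can yield more resistant colonies and more targeted clones. Our host is Pichia, in which linearizing within the homology is the established way to promote integration at the matching locus. We will therefore use the digested plasmids as planned, with no extra allowance of cells.

Complete digestion will be confirmed on a gel. For each electroporation, integration frequency will be calculated as resistant colonies divided by viable cells plated, with viable cells estimated from dilutions on nonselective medium. A control without DNA will reveal background resistance.

Each construct will be tested in three independent electroporations, which will serve as the units of replication. Picked colonies will count as correctly integrated only when both junctions amplify. Constructs will be ranked by integration frequency multiplied by the correctly integrated fraction, and individual replicate values will be reported alongside each mean.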